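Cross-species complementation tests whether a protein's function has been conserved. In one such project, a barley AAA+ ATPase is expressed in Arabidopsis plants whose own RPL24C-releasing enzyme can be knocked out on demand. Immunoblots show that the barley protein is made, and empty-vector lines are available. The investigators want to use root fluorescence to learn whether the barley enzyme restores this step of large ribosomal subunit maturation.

Rescue can be judged only with a readout that recognizes failure. In cultured human cells the substrate serves well, since it starts mainly nuclear and builds up in the cytosol when release stops. Arabidopsis RPL24C-YFP, however, is strongly cytosolic from the outset and loses cytosolic signal under a block. An absence of buildup would therefore make even an inactive barley enzyme look successful. Brightness reflects the combined free and bound pools and does not reveal how much remains on ribosomes.

The better reporter is N-terminally tagged YFP-NOG1-1. It normally resides in the nucleolus, and its release is thought to require prior removal of RPL24C. Stalled particles thus carry it into an otherwise dim compartment and hold it there. BUD20-YFP responds too, though the evidence is qualitative.

Begin by inspecting each line without induction, replacing any reporter that is comparably bright in cytosol and nucleolus. Establish shuttling with leptomycin B at 10 µg/mL, which should confine the fusion to the nucleus.

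Next, image barley and empty-vector lines about three days after induction, alongside uninduced controls and under the same acquisition settings. Where feasible, recognize knockout cells by the loss of a second fluorophore attached to the Arabidopsis enzyme.

Measure the cytosolic mean and subtract background. This value should rise in empty-vector knockouts and stay near control levels in rescued roots. The quotient (cytosol − background)/(nucleus − background) is secondary evidence, as it also increases when only the nucleus dims. Plant imaging data are scant and the release sequence is inferred from yeast, so define the normal range from your own control roots.

Finally, examine the particles, since NOG1-1 may respond to other maturation problems. Fractionate cytosolic extracts of callus on sucrose gradients six days after induction, analyze the 60S fractions by mass spectrometry, and normalize to total signal. RPL24C, NOG1-1 and BUD20 should all be enriched without rescue and return toward control levels with it.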